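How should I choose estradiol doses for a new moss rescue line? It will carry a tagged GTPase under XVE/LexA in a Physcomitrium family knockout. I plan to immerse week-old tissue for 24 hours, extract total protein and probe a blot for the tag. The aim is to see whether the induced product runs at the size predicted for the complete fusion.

Best answer: With an uncalibrated line, a sparse set of doses can pass over states confined to a narrow range. Moss rescue can move through several developmental stages below 1 nM, so anyone ranking those stages needs closely spaced low doses.

Your line may have such transitions too, but you are asking where a band runs. The encoded protein has the same length whichever dose restores tip growth, so skipping those states cannot change your answer. You just need enough product to see.

Use a standard strong induction, 1 µM β-estradiol for 24 hours, alongside a solvent-only sample. Include untagged tissue to identify background bands, load equal amounts of protein, and compare the induced band with your size markers.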